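A movement scientist might assume that using every trial gives the best estimate of how people correct errors. Yet the opening trials mostly record learning the apparatus, and their big, one-sided errors depress the estimate for practised behaviour.

Survival assays have a related weakness. Cells classed as proliferating before an insult include some that later stop and become protected, so the class average understates what stopping achieves. In each case, distinct processes have been folded into one figure.

**Worked case**

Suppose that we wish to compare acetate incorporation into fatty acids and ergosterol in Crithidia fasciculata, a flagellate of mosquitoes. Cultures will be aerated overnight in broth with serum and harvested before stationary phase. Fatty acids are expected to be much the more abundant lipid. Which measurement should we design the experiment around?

Any percentage taken over this abundant class would fold several sources together, letting the largest obscure the smallest. Synthesis corresponds to the practised trials or protected cells, and old or imported lipid to their companions. We should suspect that 13C enrichment would underplay fatty acid production.

It does so in serum-grown procyclic Trypanosoma brucei. Both classes incorporate similar amounts of acetate, but overnight 13C marks endogenous sterols while total fatty acids remain at background, probably through dilution.

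Crithidia may differ, so estimate incorporated tracer carbon and total pool carbon independently, and divide the first by the second. If the ratio approaches the scatter among unlabelled controls, or cannot be estimated, use 14C. Start with 10^8 cells, 5 ml, 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours, then use thin-layer separation to count methyl esters from a transesterified half of the extract and sterols from the untreated half.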